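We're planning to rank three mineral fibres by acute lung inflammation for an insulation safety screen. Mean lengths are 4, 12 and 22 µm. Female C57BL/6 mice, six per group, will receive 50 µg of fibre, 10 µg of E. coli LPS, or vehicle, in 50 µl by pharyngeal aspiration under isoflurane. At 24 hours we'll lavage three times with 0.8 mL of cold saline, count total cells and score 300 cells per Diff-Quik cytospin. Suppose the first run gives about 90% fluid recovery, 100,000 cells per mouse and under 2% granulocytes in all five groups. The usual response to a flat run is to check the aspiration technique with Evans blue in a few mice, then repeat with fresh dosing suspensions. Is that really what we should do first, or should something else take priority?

The LPS group is the informative one. The fibres might be inactive at this dose, but 10 µg of LPS in the lungs should produce heavy neutrophilia at 24 hours. About 100,000 cells with almost no granulocytes looks like an untreated mouse, so I couldn't rank anything from this run.

Could I have missed inflammation that was there? Recovery of 90% argues against poor lavage, and cold saline retrieves neutrophils well. Diff-Quik can stain mouse neutrophil granules faintly, but their nuclei remain distinctive, and misclassification wouldn't flatten the total count. Losses during processing are also unlikely to remove nearly every neutrophil while leaving a normal macrophage yield.

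Could something have suppressed the response? Isoflurane can dampen inflammation, but a brief exposure shouldn't abolish the effect of this much LPS. Female C57BL/6 mice respond well to endotoxin, and the timing is appropriate. The vehicle isn't specified, although ordinary saline or a protein and lipid dispersant shouldn't neutralise that dose. LPS can stick to tubes and long fibres can settle in tips, but I would need near-total LPS loss plus a separate explanation for the fibres.

That leaves delivery, which every group shares. Isoflurane matters more plausibly here, because it wears off quickly and a lightly anaesthetised mouse can swallow the droplet. Swallowed doses would explain the whole pattern. A badly prepared LPS stock alongside weak fibres is the other reasonable explanation, and the usual response covers both.

I'm confident that nothing else deserves priority, although misdosing remains an inference. I would give Evans blue to a few mice using the same operator, volume and anaesthesia, compare lungs with stomach, and repeat with fresh suspensions and LPS once the dye reliably reaches the lungs.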